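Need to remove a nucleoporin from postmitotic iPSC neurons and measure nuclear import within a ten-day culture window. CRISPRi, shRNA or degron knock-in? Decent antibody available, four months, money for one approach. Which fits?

Choose the degron. Many nucleoporins, especially scaffold subunits, persist for weeks to months in nondividing cells, so CRISPRi or shRNA may barely deplete them in ten days.

- Tag both alleles in iPSCs with FKBP12 F36V, which avoids the extra TIR1 edit that auxin systems need. Allow ten weeks for two validated clones, checking pore localization and baseline protein levels.
- In neurons, try 100 to 500 nM dTAGV-1 for 2 to 24 hours and confirm loss with your antibody. Include vehicle and treated parental cells.
- Measure import with an NLS reporter as soon as depletion is complete, before secondary damage develops.

Test both termini early, since tags can disrupt pore assembly. CRISPRi is better only if your subunit is known to be short-lived in neurons.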